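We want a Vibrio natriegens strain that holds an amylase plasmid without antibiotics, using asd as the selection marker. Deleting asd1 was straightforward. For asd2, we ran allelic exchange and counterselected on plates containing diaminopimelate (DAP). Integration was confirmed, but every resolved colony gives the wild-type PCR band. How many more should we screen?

The expected mutant fraction is ps/(ps + 1 − p), where p is the chance of resolving to the deletion and s is the mutant's relative survival. More screening helps only if s exceeds zero. Losing asd1 left Asd2 making DAP, but losing both makes survival depend on feeding. In V. natriegens, added DAP appears not to rescue, possibly through poor import, although uptake is unmeasured. The fraction then approaches zero.

So raise s. Introduce a compatible plasmid constitutively expressing asd1, without the deletion's homology arms, and then delete asd2 while selecting for that plasmid.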